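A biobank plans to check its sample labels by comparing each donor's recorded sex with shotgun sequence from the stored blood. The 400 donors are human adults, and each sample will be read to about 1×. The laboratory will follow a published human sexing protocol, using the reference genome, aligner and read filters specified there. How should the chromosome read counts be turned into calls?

Divide reads per base on X by the mean reads per base of the 22 autosomes to obtain Rx. Its conventional cutoffs can fail when a pipeline moves the sexes away from 1.0 and 0.5, as in sheep mapped to Oar_v4.0 at mapping quality 20, where females centre near 0.75. These samples, however, are human and receive the very processing the cutoffs were built for. Call XX when the lower 95% confidence bound exceeds 0.80 and XY when the upper bound is below 0.60, and investigate any label that disagrees.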